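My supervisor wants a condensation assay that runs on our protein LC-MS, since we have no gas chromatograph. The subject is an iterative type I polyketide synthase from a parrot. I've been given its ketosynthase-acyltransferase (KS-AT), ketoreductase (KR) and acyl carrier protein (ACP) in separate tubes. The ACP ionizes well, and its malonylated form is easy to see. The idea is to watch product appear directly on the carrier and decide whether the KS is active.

The standard move is to follow the native ACP alone, but an excised carrier can sit fully loaded beside an active KS and never acquire product. A different detector won't fix that, and I could lose weeks on linkers and incubation times. So my first sample queue will include *E. coli* holo-ACP, which normally works untethered. I know of this rescue for just one bird synthase, and running both carriers will tell me whether it applies here.

First, I'll measure phosphopantetheinylation and match the holo concentrations. Then I'll check malonylation of each carrier with and without AT, and look for acetyl priming on the KS active-site peptide. If either is poor, I'll preload apo-carriers using Sfp and acetyl-CoA or malonyl-CoA.

Next, I'll give each carrier its own 50 µL reaction at 100 µM, with KS-AT and KR at 5 µM each, both acyl-CoAs at 50 µM, and NADPH at 4 mM. My buffer is 50 mM phosphate at pH 7.5, 1 mM DTT and 10% glycerol. I'll allow three hours at room temperature.

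I need the product to stay attached, so I'll quench with acid and desalt without alkaline hydrolysis. Hydroxybutyryl and malonyl groups both add about 86 Da, so intact mass alone could fool me. I'll distinguish them by high-resolution phosphopantetheine ejection, against standards loaded with Sfp. My controls will be no KS, added cerulenin and the catalytic cysteine-to-alanine mutant.

If hydroxybutyryl appears only on the bacterial carrier and the controls are clean, I have a competent KS and a suspect parrot ACP. That won't tell me the native rate or final product. If it appears on neither, the question stays open. I'll test KR against each acetoacetyl-ACP and consider a tethered construct. I'll also try the full-length enzyme, in case the KS fragment is the problem.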